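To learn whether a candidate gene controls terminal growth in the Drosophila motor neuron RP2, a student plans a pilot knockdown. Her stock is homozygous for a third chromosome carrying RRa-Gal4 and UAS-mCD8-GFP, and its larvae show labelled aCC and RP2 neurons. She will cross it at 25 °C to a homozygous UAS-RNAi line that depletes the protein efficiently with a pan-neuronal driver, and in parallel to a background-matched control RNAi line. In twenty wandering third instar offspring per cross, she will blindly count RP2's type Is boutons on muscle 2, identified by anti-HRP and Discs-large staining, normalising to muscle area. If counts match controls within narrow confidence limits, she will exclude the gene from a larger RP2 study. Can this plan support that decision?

Let's start with what she actually counts, which is boutons stained by anti-HRP and classified by Discs-large. Those will be visible whether or not the RNAi was ever expressed in that neuron. So a normal count could mean that the gene is unnecessary, or that this RP2 still had the protein.

Could the counting itself hide an effect? Type Is boutons are smaller and have weaker Discs-large staining than Ib, so she should be able to separate the inputs on muscle 2. Blinding, matched backgrounds and normalising to muscle area cover the obvious biases. Twenty larvae might be too few for a subtle change, but requiring narrow confidence limits protects her there.

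That leaves the knockdown. The hairpin works with a pan-neuronal driver, which tells us the sequence is effective, but says little about how much RRa-Gal4 will produce in RP2. The labelled stock is reassuring until we follow the cross. Those larvae have two copies of both driver and reporter, whereas every offspring has one, with Gal4 now serving the hairpin as well. Expression could be weaker, and a driver built from a small enhancer fragment can be patchy, active in some segments and silent in others. Since she picks terminals without reference to GFP, she could average affected neurons with untouched ones and get a very precise answer close to the control.

Would scoring only green terminals settle it? It would remove the silent cells, but membrane GFP is stable and can outlast the Gal4 that made it. A green neuron could still have had too little hairpin during larval life, when the terminal does most of its growing. She needs to look at the target protein too.

So I wouldn't let her exclude the gene on this plan. She should keep the crosses, score only GFP-positive RP2 terminals in both, and confirm by staining that the protein is depleted in labelled RP2 neurons of the actual offspring, early and late in larval growth. Matching counts would then justify dropping the gene, but without demonstrated depletion it stays on the list.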